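What can a sum conceal? A visual neuron may prefer one direction of motion because its inputs watch differently sized patches of space. A flickering test bar excites many inputs together, so their combined response can hide those differences. Each input needs its own map.

The Canadian FRAX risk calculator loses detail too. One "yes" covers every history of broken bones, so the greater danger after an old, clinically diagnosed spinal fracture is underestimated. The mechanisms differ, but both merge things that behave differently.

**Exercise.**

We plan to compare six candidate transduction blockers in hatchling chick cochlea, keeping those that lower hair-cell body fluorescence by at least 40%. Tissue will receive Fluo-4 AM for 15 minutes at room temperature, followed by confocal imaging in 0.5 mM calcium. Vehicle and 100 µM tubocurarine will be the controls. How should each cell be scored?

**Solution.** One score must represent a cell with distinct compartments. Whenever a steady contribution joins a changing one, the proportional change shrinks. The soma here is the summed response or the catch-all "yes", and its distinctive member is the zone below the cuticular plate. This stays bright without transduction, apparently because dye is caught in organelles despite the mild loading. If it supplies half the signal, a true 60% fall becomes 30%, and a good blocker is rejected.

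Fracture risks can be adjusted afterwards, but the fixed share here is unknown, so separate the parts as with the neuron. Plot intensity along several control and treated cells to locate the apical spots. Score mean intensity in the lower half of the soma, below those spots, with one rule for all compounds. Tubocurarine should leave about 0.4 of the vehicle signal, slightly less than breaking tip links does.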